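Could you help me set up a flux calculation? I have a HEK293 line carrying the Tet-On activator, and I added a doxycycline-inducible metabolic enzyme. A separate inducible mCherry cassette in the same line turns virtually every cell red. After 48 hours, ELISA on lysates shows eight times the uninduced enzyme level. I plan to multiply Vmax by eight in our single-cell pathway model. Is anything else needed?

First find out how many cells contain the extra enzyme. The mCherry shows that the activator works throughout the culture, but the enzyme may be made or degraded unevenly, and an ELISA averages that away.

Fix and permeabilize induced and uninduced cells under your ELISA conditions, stain for the enzyme itself, and run flow cytometry. Gate single cells by scatter and DNA stain so that negatives stay in.

If the entire peak moves together, use eight. Otherwise, set a gate from the uninduced sample and measure the positive fraction, f, in each culture. With similar cell sizes and baselines, and unchanged negatives, responders average R = 1 + (8 − 1)/f. If half respond, that is 15-fold. Weak induction hidden among the negatives would make this too high.

Vary the gate, bootstrap over independent cultures, and compare R with the staining intensities. Then calculate flux at R and at baseline, weighting the outputs by f and 1 − f, because pathway flux often levels off as one enzyme rises. How often reporters mislead this way is unknown, so let your own histogram decide.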